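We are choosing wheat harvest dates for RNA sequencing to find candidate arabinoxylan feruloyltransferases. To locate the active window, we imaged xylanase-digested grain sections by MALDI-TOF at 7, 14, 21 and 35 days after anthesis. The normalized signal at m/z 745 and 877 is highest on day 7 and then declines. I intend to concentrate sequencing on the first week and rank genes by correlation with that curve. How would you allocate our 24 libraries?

Hold the libraries until you have remeasured the curve, because it could lead you to acetylation genes. Early wheat arabinoxylan yields abundant acetylated fragments at m/z 743 and 875. Their M+2 isotopes, about a tenth as intense, merge with your targets on an ordinary TOF and can far outweigh the true ferulate signal.

Start by overlaying your existing 743 and 745 images. Matching patterns, with 745 near a tenth of 743, point to this interference.

Next, digest spare sections from all four dates with GH11 xylanase together with an acetylxylan esterase, having checked that it preserves a feruloylated standard. Titrate the esterase on day 7 material until the 42 Da ladders are lost, and keep xylanase-only neighbors for comparison. Apply an equal internal standard throughout. Once 743 and 875 are gone, rebuild the curve from the surviving feruloylated signal divided by nonferuloylated signal.

Place most libraries just before and during the rise in that index, which may come much later than day 7. If sequencing cannot wait, use six per date and postpone the ranking.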